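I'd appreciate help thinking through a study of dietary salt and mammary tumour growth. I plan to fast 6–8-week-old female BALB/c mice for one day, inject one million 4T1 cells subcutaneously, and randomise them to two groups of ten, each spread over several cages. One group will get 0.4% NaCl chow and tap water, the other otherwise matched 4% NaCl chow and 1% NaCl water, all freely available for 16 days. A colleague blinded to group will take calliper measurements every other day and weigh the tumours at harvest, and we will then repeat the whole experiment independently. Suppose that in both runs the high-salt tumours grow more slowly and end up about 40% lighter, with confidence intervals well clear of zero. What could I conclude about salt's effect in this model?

Your mice will meet their new diet hungry, just as the injected cells are trying to establish themselves. Both groups have had the same fast, and allocation follows injection, so neither fasting nor the cells' wait in the syringe should favour one group. What could differ is refeeding: a mouse that balks at salty chow would stay in energy deficit longer, and food restriction slows tumours. However, a 40% reduction would probably take a substantial, sustained shortfall. Hungry mice generally accept 4% NaCl chow and should regain their weight within a few days, well before most tumour mass accumulates.

Over the following two weeks, the high-salt mouse drinks and urinates more, with no fresh water available, so dehydration is the other thing to weigh. The 1% saline is about 170 mM, or roughly 320 mOsm/kg, while mouse kidneys can concentrate urine to several thousand. With unlimited access, a healthy young mouse can excrete the load from both chow and drink. The tumour cells should therefore be growing in a salt-loaded but compensated host right up to harvest. Modest water loss could not remove 40% of a tumour's weight, and dehydration on that scale would be incompatible with a well animal. Body weights and cage intake records will document both points.

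You could conclude that this regimen, 4% NaCl chow plus 1% saline begun at implantation, slows subcutaneous 4T1 growth in female BALB/c mice under your protocol, reducing day-16 tumour mass by about 40%. Randomisation and the independent repeat make that a sound causal claim. Whether salt acts through immunity, host metabolism or the tumour cells themselves would need further experiments, as would any claim about metastasis.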